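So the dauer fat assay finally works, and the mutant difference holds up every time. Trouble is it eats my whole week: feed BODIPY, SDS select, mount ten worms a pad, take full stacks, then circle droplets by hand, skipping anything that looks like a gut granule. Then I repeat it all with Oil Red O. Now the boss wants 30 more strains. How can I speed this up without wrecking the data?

Stop circling by hand, and save Oil Red O for the hits. Those two changes should recover most of your week.

You may not need to skip granules either. Fed C1-BODIPY-C12 labels them brightly in late non-dauer larvae, but in newly formed daf-2 dauers the bright spheres are mostly droplets, so skipping them discards real signal. Check once in your background carrying glo-4, which removes gut granules, matching age, dye and settings, especially if your dauers are older or induced another way. If the pattern persists, count everything. If it disappears, measure by fixed staining.

Segment droplets in Fiji or CellProfiler, or train ilastik if thresholding struggles. Use BODIPY-positive area as a fraction of the region measured, which is more robust than separating touching droplets. Before switching, run the pipeline on your existing wild-type and mutant images, and check that it reproduces the difference you see by hand and with Oil Red O. The effect size may shift once the skipped objects are included. Then freeze the settings.

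Keep the SDS selection, but process strains in parallel. Mount 30 to 50 dauers per pad, save stage positions, and take three to five planes through the same region in about 20 animals. Subsampling your old stacks will tell you how few planes you can get away with.

Run six to eight coded strains per batch, always with wild type and your known mutant, and aim for three independent preparations each. Match time spent in dauer, because stores run down. Confirm hits with full stacks and Oil Red O, since altered dye uptake before dauer entry can mimic a fat phenotype.

If you only need total fat, consider the reverse: batch Oil Red O at low magnification as the screen, with BODIPY for hits.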